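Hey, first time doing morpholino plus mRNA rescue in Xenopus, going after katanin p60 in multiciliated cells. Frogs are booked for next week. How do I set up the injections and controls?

Assuming X. laevis, I'd inject both ventral blastomeres at the four-cell stage, near the animal pole, to target epidermis. Check now that the morpholino matches both katna1 homeologs, and make capped mRNA lacking its binding site or carrying at least five silent mismatches.

Use the first clutch for titration. Try 5, 10 and 20 ng morpholino per blastomere in 5 to 10 nL, with 100 pg membrane RFP mRNA as tracer. Try 25, 75 and 200 pg rescue mRNA, since excess katanin destroys microtubules. Heat the morpholino at 65 °C for five minutes first, and calibrate each needle. Inject in 3% Ficoll in 0.3x MMR, moving to 0.1x MMR before gastrulation.

Compare uninjected, control morpholino, morpholino alone, morpholino plus rescue, and rescue mRNA alone, balancing total RNA with tracer. Aim for 30 embryos per group across three clutches. A second, non-overlapping morpholino or CRISPR supports specificity, and ATPase-dead p60 tests whether severing is required, though it can act dominantly.

At stages 28 to 30, check bead flow, then fix and stain for acetylated tubulin and actin, avoiding methanol if using phalloidin. Score tracer-positive cells blind, treating embryos as replicates.

If early divisions fail, lower the dose or inject at 16 cells. If the mRNA is toxic, express p60 from a plasmid with a multiciliated cell alpha-tubulin promoter. p60 alone may well rescue, but if no dose does, try co-injecting mRNA for its partner p80 (katnb1) before calling the phenotype off-target, as endogenous p80 may be too scarce to stabilise and localise the added p60. Retitrate the pair, and include morpholino plus p80 alone and the pair without morpholino.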